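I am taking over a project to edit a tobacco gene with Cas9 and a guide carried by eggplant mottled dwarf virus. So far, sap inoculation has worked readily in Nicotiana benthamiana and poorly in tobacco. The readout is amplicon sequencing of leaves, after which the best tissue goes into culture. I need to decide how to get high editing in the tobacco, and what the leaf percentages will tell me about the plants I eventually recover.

Indel reads accumulate where the vector has reached cells and Cas9 has cut, so a leaf's score depends heavily on how much of it is infected. A graft lets easily infected N. benthamiana supply the tobacco with virus. Source-sink reasoning would have me put tobacco on top, but it gets roughly threefold more editing as the rootstock, probably through more extensive infection. That explanation is unproven and the evidence is slim, so with another host or virus I would measure both orientations.

Working in insect-proof containment, I will wedge an N. benthamiana shoot into decapitated tobacco that retains several leaves and buds. After seven days of healing, I will rub infected sap on two scion leaves. About five weeks later, I will sequence young, symptomatic rootstock leaves and culture the most edited.

Those reads sample infected and uninfected cells alike, whereas new shoots seem to come preferentially from uninfected ones. I will therefore halve the leaf frequency to predict edited plants, divide my target number by that fraction, and add a margin.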